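Calcein-AM does not glow until a cell's esterases cleave it. Because a drug pump expels the dye, bright intestinal organoids are usually judged to pump weakly. Yet gut microbes can brighten organoids despite raising pump expression in the tissue, possibly by inducing esterases. A condition under test may thus alter how the signal arises.

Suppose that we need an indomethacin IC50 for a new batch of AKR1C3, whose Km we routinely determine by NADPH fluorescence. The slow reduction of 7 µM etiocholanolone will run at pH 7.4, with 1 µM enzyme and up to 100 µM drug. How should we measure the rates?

Here too, the thing being tested can influence the indicator, and its influence would be counted as activity gained or lost. Indomethacin takes the place of the microbes, and NADPH that of calcein, although this interference is optical. The drug dims NADPH, and enzyme-free blanks can lose signal faster than inhibited reactions. Subtraction then gives negative or inflated activities.

However well fluorescence serves for Km, measure the product for this IC50, since dose-by-dose calibration merely rescales the faulty rates. Stop every reaction at one time within the linear phase, about 1000 seconds, using 200 µL cold acetonitrile. Add methyltestosterone as internal standard, extract and derivatise. Quantify the diol by GC-MS against authentic product, and fit rates as percentages of the solvent control.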